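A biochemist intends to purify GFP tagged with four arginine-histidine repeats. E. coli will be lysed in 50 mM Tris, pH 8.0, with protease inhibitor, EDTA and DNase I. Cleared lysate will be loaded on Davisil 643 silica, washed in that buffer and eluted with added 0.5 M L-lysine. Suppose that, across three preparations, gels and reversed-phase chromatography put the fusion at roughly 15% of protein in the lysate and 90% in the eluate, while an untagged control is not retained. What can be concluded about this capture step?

Going from 15% to 90% of total protein is a sixfold enrichment. The ratio of fusion to contaminants rises from about 0.18 to 9, an improvement of roughly fiftyfold. Gels and reversed-phase chromatography separate by different properties, so their agreement makes a large hidden protein contaminant unlikely. The untagged control shows that retention depends on the tag, consistent with arginine-rich sequence binding negatively charged silica and being displaced by lysine.

Tris deserves consideration because roughly half of it is protonated at pH 8.0, and those cations can compete for silica sites. It may well suppress weak host-protein binding and contribute to the purity. To undermine the conclusion, however, it would have to create the difference between tagged and untagged GFP independently of the tag. Both encounter the same buffer, and Tris remains present during elution, when lysine is the added component. It is simply one of the conditions under which the method works, and a different buffer might give a somewhat different purity.

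EDTA can also inhibit DNase I by binding the divalent ions it needs, leaving some DNA intact. That would matter if viscosity impeded loading or DNA sequestered much of the tag. The repeated capture argues against severe interference, and DNA binds silica poorly in this low-salt, mildly alkaline buffer. Residual DNA would not invalidate a purity expressed as a fraction of protein.

The results support an effective, reproducible, tag-dependent capture step that takes this GFP fusion from about 15% to about 90% protein purity on unmodified silica, with lysine elution, under the stated conditions. Recovery, binding capacity, nucleic acid and endotoxin clearance, and performance with other fusion partners are separate questions that these measurements do not address.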